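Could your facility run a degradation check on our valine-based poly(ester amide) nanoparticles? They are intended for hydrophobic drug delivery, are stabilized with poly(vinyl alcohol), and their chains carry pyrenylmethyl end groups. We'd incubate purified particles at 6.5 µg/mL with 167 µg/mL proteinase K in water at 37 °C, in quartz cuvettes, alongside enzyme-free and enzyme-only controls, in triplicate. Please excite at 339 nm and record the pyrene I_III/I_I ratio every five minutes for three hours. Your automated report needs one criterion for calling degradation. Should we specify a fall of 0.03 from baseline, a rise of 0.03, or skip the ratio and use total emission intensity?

The pyrene begins covalently attached to chain ends, presumably mostly within the particles. If cleavage delivered it into water, its surroundings would become more polar and I_III/I_I should fall. But proteinase K cuts the backbone, so the likely first product is pyrene on a hydrophobic, valine-containing fragment, which has little reason to remain free in water.

That fragment could stay in the eroding particle, cluster with other fragments, associate with poly(vinyl alcohol) or bind the enzyme. There is about 26 times more enzyme than particle by mass, roughly 6 µM, so protein is a plausible destination. Depending on how these sites compare with the original polymer, real degradation could lower the ratio, raise it or leave it unchanged. Substitution also tends to weaken pyrene's response to polarity, so I cannot assume that 0.03 is a meaningful step.

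Conversely, enzyme adsorbing to intact particles could alter the surroundings of exposed labels without cutting anything. The enzyme-free control accounts for bleaching and spontaneous change, and the enzyme-only control accounts for background, which should be small at 339 nm. Neither contains pyrene and protein together, so neither distinguishes binding from cleavage. Triplicates would simply reproduce the ambiguity.

Total intensity does not escape the problem. Exposure to dissolved oxygen could dim the label, separation of neighbouring pyrenes could brighten its monomer emission, and settling or sticking to quartz could remove it from the beam. None of those tracks bond cleavage uniquely.

I would therefore specify none of the three yet. Run one pilot under the proposed conditions with an added PMSF-inhibited enzyme control, and freeze-dry quenched samples from a larger parallel incubation for size-exclusion chromatography at the start, midpoint and end. If chains shorten and the ratio moves consistently away from the inhibited control, use that observed direction in the report, with a threshold set above replicate scatter. If chains shorten without a distinct ratio change, report degradation by molar mass instead. If they do not shorten, no fluorescence shift should be called degradation.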